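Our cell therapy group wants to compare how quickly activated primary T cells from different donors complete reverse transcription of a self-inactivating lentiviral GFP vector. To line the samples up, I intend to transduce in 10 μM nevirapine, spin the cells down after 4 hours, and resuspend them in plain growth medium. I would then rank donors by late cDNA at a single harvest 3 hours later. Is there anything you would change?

Yes, I would confirm that resuspension releases the block before ranking anyone. The same exposure keeps a VSV-G-pseudotyped HIV-1 vector's cDNA synthesis suppressed in 293T cells after a medium swap, despite the drug's reversible binding. It is too early to say that of primary T cells, but your single harvest couldn't distinguish slow synthesis from slow recovery.

Split each pilot donor's transduced cells four ways. Leave one portion untreated and keep another in nevirapine throughout. Pulse the other two, giving one your single spin and the other several washes. Run late cDNA qPCR on all four immediately after removal, then 2 and 4 hours on. With the two controls as references, see how soon the pulsed samples begin gaining copies. A low final count alone could just reflect particle decay.

Keep the single spin if both versions recover promptly across donors, or adopt the washes if only they work. Otherwise, test a shorter pulse, which is only a possible fix, and hold off on ranking until the repeated check shows a prompt restart.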